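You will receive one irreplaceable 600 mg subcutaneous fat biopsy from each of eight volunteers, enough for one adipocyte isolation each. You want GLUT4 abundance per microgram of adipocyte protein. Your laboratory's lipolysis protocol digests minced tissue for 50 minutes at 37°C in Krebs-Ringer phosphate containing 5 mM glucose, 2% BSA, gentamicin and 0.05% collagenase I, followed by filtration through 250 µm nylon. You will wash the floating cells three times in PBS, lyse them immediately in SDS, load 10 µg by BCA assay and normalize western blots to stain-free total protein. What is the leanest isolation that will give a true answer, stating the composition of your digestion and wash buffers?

My denominator has to be adipocyte protein, and there will be little of it. These cells are mostly lipid, so 600 mg of tissue may yield only around a milligram, while each millilitre of the lipolysis buffer contains 20 mg of BSA. Any albumin reaching the lysate counts in the BCA assay and contributes to the stain-free signal, so that normalization would not reliably correct it.

Three generous washes should remove nearly all freely dissolved albumin. I am less sure about albumin adsorbed to cells or trapped in the floating layer, which is hard to drain consistently. Retaining the equivalent of just 10 µL of digest would add 200 µg of protein, lowering apparent GLUT4 by an amount that could differ between volunteers.

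Do I need the albumin at all? In lipolysis experiments it accepts released fatty acids and helps preserve responsive cells. Here I have a short, unstimulated digestion followed by immediate lysis. Omitting it could cost some cells through breakage, but my measurement is a ratio and needs only 10 µg per lane. I can tolerate a lower yield more easily than foreign protein in an irreplaceable lysate.

Collagenase is also foreign protein, but it starts forty times lower and should wash down adequately. It needs calcium, so I will keep the Krebs-Ringer salts. Gentamicin achieves nothing useful in 50 minutes, whereas glucose supports the cells without affecting the assay. GLUT4 may move between membranes during handling, but a whole-cell SDS lysate captures it regardless.

I will digest for 50 minutes at 37°C in calcium-containing Krebs-Ringer phosphate with 5 mM glucose and 0.05% collagenase I, omitting BSA and gentamicin. I will then filter at 250 µm, wash gently three times in plain PBS and lyse immediately in SDS. Albumin carryover is an unmeasured risk, but I am reasonably confident that removing its source will leave enough cells.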